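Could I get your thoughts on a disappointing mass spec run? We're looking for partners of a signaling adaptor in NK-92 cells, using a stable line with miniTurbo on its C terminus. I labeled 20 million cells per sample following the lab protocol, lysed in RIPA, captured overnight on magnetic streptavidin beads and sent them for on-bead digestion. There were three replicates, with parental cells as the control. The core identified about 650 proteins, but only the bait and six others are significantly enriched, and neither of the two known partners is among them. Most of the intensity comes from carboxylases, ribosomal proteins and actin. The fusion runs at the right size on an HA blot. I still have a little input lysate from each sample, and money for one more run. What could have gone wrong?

My best bet is weak labeling, since carboxylases dominate and HA only proves expression. Blot your leftover inputs with streptavidin.

If bait and parental look alike, test fresh biotin at 50 and 500 µM for 10 minutes, one hour and four hours, as the protocol may not suit NK-92. If labeling stays weak, switch to TurboID.

If there is a strong smear, suspect free biotin blocking capture. Wash cells five times or desalt the lysate, then check that the beads deplete the smear.

If capture works, the partners may need receptor stimulation during labeling, or the tag moved to the N terminus.

Save the last run until a pilot pulldown shows a known partner by western. Include KCl, carbonate and urea washes to cut background, and ideally a miniTurbo-only control.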